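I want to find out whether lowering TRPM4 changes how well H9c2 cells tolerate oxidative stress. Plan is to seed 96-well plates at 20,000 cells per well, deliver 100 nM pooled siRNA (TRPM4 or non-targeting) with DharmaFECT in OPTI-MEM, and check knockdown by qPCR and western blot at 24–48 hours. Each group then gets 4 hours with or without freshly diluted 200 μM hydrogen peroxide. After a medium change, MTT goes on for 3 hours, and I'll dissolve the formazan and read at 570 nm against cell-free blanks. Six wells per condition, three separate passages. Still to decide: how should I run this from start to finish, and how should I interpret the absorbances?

Run it as planned, and compare the fraction of MTT signal that survives peroxide in the two siRNA groups.

Seed, allow attachment overnight, and transfect both groups identically. Confirm knockdown in parallel wells, and challenge when protein is down, probably at 48 hours. Give 4 hours of peroxide or control medium, change the medium, add MTT for 3 hours, dissolve the formazan and read at 570 nm.

Subtract the blanks and average the six wells. For each siRNA, divide the peroxide value by its own no-peroxide value. Compare these ratios paired by passage, with n = 3. A consistently higher ratio with TRPM4 siRNA means knockdown improves tolerance, and a lower one means it sensitises the cells. Similar ratios mean no detectable effect at this dose. For illustration, 0.63/0.90 against 0.40/1.00 is 70% against 40%, indicating protection.

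The ratios work because MTT reports the metabolic activity of the living cells, and each group supplies its own baseline. Could DharmaFECT or 100 nM siRNA itself kill cells or alter their peroxide resistance? Either might stress them somewhat, but the non-targeting group gets the same reagent, RNA load and handling, so that stress is shared and would not explain a difference between groups. Any baseline loss specific to TRPM4 siRNA will show in the no-peroxide wells and is allowed for in the ratio. The planned controls cover it.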